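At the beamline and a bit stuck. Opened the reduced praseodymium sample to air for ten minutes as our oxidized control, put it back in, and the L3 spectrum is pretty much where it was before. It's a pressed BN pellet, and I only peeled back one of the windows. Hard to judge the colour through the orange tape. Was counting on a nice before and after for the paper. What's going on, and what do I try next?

My best bet is that there is very little change to see. In most reduced praseodymium complexes, the extra electron occupies a 5d or ligand orbital, so the L3 edge sits within about 1 eV of the trivalent position. Air normally just returns it to Pr(III). Align your reference scans, then compare first derivatives and subtract the before spectrum from the after. A few tenths of an eV could be your whole effect.

The pellet may also be only partly oxidized, since ten minutes through one face may not reach the interior, especially if it was still cold. With the beamline staff's agreement, let it warm, remove both windows in a hood and cautiously crush it, as the inside may still be reactive. Leave it for at least an hour while you run other samples, then remix and repack it. Photograph the bare powder on white paper to compare with the original colour.

The third possibility is that it had already oxidized during loading, transport or irradiation. Compare your earliest scan with later ones for beam damage, and load a fresh sealed pellet if you have one, using short, attenuated scans.

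The quickest way to separate these is to run the trivalent precursor now. If both existing spectra lie slightly below it, the air exposure was probably incomplete. If only the fresh pellet lies below it, the first had decomposed. If everything matches, either the shift is too small to resolve or the batch has gone off, so check retained material by UV-visible spectroscopy at home.

For the paper, I'd show the reduced complex against its precursor, with derivatives and repeat scans. That is the stronger comparison anyway, because air changes the ligands as well as the oxidation state.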